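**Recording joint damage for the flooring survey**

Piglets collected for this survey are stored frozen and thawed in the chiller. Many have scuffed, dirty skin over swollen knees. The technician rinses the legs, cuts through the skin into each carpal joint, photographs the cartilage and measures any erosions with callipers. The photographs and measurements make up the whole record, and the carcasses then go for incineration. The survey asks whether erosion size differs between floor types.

1. Rinse and open the joints as usual. Bacteria on thawed skin matter when a joint is cultured, because they can follow the blade and grow on the plate. That work calls for 70% alcohol, drying, flaming and a control joint swabbed first. Nothing is cultured here, and bacteria carried in on the blade cannot change an erosion's size, so those steps are unnecessary.
2. Cut the capsule away from the cartilage, since blade marks can resemble damage.
3. Photograph with a scale and measure promptly, before the surface dries.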